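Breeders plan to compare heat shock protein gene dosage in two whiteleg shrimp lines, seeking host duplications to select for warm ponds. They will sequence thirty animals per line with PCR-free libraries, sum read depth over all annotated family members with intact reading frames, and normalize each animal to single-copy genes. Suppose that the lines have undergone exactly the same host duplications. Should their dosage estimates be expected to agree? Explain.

Unequal sequencing effort is the obvious concern, but normalization within each animal cancels it.

The weakness lies in pooling loci on family resemblance alone. Such a sum includes any member housed in a larger repeat, and so rises and falls with that repeat's abundance even when the rest of the family is constant.

The endogenous nimavirus of whiteleg shrimp carries heat shock protein genes. If these are in the annotation, and the lines differ in viral copy number, the line with more virus will score higher. Neither condition is established here, but agreement cannot be assumed, and the breeders risk selecting viral insertions in the belief that they are host duplications.

Extra family members can be one viral gene present many times over, and neither intact frames nor sound depth measurements exclude this. The breeders should identify the unit surrounding near-identical members by aligning their flanks and comparing them with the nimavirus. They should then map its consensus to the reference and mark the genes within it. For each animal, viral copy number estimated from depth along the element should be compared with the apparent gene surplus, which it should track if the virus is responsible. Host dosage should be calculated from the loci outside the element, with virus-borne dosage reported separately.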